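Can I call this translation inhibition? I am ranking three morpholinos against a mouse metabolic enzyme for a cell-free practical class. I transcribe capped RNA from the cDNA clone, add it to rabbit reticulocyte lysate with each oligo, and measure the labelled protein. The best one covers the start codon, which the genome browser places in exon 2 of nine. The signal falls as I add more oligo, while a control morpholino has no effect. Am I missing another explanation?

Your interpretation is right for this assay.

The alternative worth considering with such a target is altered splicing. In living cells, a morpholino bound within an internal exon can make the spliceosome leave that exon out, whether or not it carries the start codon. Likewise, one designed across an exon–exon junction can leave the intron in, even though only a dozen or so consecutive bases match the precursor. Either event can lower protein output, which is why knockdowns of endogenous genes with those targets need RT-PCR for shorter and longer products.

Both events require a pre-mRNA that is undergoing splicing. You made your RNA from cDNA and put it into a translation lysate, so it never contained introns. The position of exon 2 in the genome has no bearing on your result, and a splicing check would add nothing.

Go ahead and rank the oligos. Keep the RNA input constant, run replicate dilution series, and express each signal relative to the control morpholino at the same concentration. Include an unrelated RNA to detect general inhibition of the lysate, then compare the concentrations that halve protein output.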